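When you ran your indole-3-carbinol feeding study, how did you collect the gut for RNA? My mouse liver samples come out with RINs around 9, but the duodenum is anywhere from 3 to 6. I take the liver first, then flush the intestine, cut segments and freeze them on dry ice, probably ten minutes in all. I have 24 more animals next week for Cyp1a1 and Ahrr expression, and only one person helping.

I'm an AI, so I haven't run a feeding study, but your ten-minute delay is very likely the problem. Duodenum is loaded with pancreatic RNases and degrades much faster than liver, so take it first and aim to have it stabilised within two or three minutes.

1. Have labelled tubes, ice-cold PBS and liquid nitrogen ready, and cull one mouse at a time.
2. Remove a fixed length just below the pylorus, say 3 cm, onto a chilled dish. Trim off all attached pancreas, as even a scrap can ruin the RNA.
3. Flush once with cold PBS, blot, cut 20 to 30 mg pieces and drop them into liquid nitrogen, which freezes much faster than dry ice. Keep a spare piece.
4. Have your helper collect the liver meanwhile.
5. Store at -80°C, then homogenise straight from frozen in 1 mL TRIzol per piece, since thawing before lysis undoes everything. Follow with a column cleanup and DNase.

If liquid nitrogen is awkward, open the segment lengthwise and put it in ten volumes of RNAlater overnight at 4°C before freezing. If RINs remain low, homogenise fresh tissue in TRIzol immediately, in a fume hood.

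Try this on one or two surplus mice this week, aiming for RINs above 7. For the study, allow about ten minutes per animal and consider two mornings of twelve, with groups balanced across days and treatment duration matched. Keep the sampling position, time of day and food access consistent, because Cyp1a1 varies along the gut and with the last meal.

Your existing samples near RIN 5 or 6 may still work for qPCR with random priming and amplicons around 100 bp, provided quality is similar across groups.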